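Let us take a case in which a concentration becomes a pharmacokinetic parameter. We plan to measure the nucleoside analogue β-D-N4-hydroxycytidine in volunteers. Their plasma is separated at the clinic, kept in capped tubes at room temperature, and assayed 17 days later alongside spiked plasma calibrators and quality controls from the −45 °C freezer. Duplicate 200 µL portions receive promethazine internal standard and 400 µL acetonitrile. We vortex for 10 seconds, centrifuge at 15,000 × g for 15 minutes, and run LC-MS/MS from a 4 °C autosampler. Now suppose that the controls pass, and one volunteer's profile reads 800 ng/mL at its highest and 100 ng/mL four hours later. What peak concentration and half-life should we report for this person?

Let's put the waiting times side by side. Extraction takes minutes, and the autosampler wait is probably hours, at 4 °C with most protein removed. The calibrators and controls were at −45 °C, where degradation should be slow, and thawing is brief. We'd expect small losses from those steps. The volunteers' plasma, however, spent about 400 hours at room temperature.

NHC has limited stability in unfrozen plasma, where its N-hydroxy group is open to chemical and enzymatic conversion, and a cap prevents neither. To keep loss below 15% over 17 days, we'd need a half-life in the tube of more than about 70 days. For illustration, losing just 5% daily would leave about 40%, and losing 10% daily would leave about 17%. We don't know the actual rate, but substantial loss is likely. The passing controls cannot reveal it because they were frozen, and promethazine cannot correct it because it was added afterwards.

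Now let's do the tempting calculation. Falling from 800 to 100 ng/mL is three halvings in four hours, giving 1.3 hours. If every tube lost the same fraction, that slope would survive even though the concentrations were wrong. But we haven't shown that the loss is first order or equal between tubes, and two points starting at the peak may include continuing absorption and miss the terminal phase.

So we should report neither number as a valid pharmacokinetic parameter. The true peak was probably well above 800 ng/mL, possibly severalfold, and 1.3 hours is only an apparent decline in compromised samples. We should hold low and high spiked plasma at room temperature for 17 days and compare it with frozen and fresh preparations. Unless that unexpectedly shows stability, we need promptly frozen backup aliquots or repeat sampling with cold separation and immediate freezing, then a half-life fitted to several terminal points.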